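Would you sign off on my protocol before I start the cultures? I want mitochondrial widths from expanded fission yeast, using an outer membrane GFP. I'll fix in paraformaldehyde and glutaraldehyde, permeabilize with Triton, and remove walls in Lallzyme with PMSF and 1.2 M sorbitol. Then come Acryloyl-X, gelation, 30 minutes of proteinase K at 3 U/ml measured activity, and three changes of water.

Look at how your two digestions depend on each other. You restrain part of a crude preparation in the first, then use very little enzyme in the second. A dose that low may have been workable only with unnoticed help from upstream, and taking the help away turns it into an underdose.

In your case the help probably comes from a protease contaminating Lallzyme. With PMSF present, expect deformed cells and expansion well short of fivefold. Scaled by the nominal factor, your mitochondria would look too thin, and local distortions could pass for constrictions.

Please make three edits first. Drop the PMSF, since Lallzyme's proteolysis appears to be needed for homogenization at this proteinase K dose. Drop the Triton permeabilization too, because it costs roughly a fifth of the fluorescence and exposes the tag to a similar loss during wall digestion. Without it, Lallzyme does little harm to the signal, and you can still use 0.2% Triton in the later proteinase K buffer. Finally, mix 0.05% fresh glutathione into the gel solution to protect GFP while it polymerizes.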